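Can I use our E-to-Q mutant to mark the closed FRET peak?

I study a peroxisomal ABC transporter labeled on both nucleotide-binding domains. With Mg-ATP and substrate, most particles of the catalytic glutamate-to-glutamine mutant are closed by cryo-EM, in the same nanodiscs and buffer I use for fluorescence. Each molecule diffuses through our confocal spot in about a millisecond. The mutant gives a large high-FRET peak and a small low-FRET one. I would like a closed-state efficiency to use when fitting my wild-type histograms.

Yes, the mutant is a sensible reference for this.

It causes trouble when someone needs an individual molecule to stay closed for minutes, as when measuring dye survival on immobilized protein. A closed structure establishes abundance, and a mostly closed mutant may still reopen as often as wild type. For that purpose, you would have to compare its dwell times with those of vanadate-trapped and untrapped wild type.

Your molecules are each observed for about a millisecond. Reopening on a scale of seconds will almost never interrupt a burst, so your histogram is a collection of snapshots. You only need enough closed molecules to locate their peak, and your cryo-EM and fluorescence both indicate that you have them. Go ahead in the usual way.

1. Keep the mutant in 5 mM Mg-ATP and saturating substrate, including in the final dilution. Collect data once the high-FRET fraction is steady.

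2. Dilute until bursts are well separated, typically to tens of picomolar, so that two molecules rarely cross together.

3. Select bursts with the same thresholds you use for wild type. If you have alternating excitation, use stoichiometry to remove molecules lacking an active donor or acceptor.

4. Correct for background, donor leakage and direct acceptor excitation. Calculate E = F_A/(F_A + γF_D), where F_A and F_D are the corrected counts and γ accounts for the dyes' relative quantum yields and detection efficiencies.

5. Fit both populations and take the center of the high-FRET component. An average over all bursts would be pulled down by the open minority. A nucleotide-free sample will help you assign the lower peak.

6. Repeat with an independent preparation to estimate uncertainty, then use that center in your wild-type fits and inspect the residuals.

Report the value as the efficiency of the ATP-bound closed state. You do not need a lifetime measurement or a second trap to obtain it.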